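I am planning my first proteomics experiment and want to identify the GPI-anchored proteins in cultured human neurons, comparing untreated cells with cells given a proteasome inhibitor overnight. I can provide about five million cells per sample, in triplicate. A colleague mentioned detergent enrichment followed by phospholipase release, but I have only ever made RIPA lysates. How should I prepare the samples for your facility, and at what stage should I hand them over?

With five million neurons per sample, I'd release the proteins from intact cells with PI-PLC and hand over the frozen supernatants. Detergent enrichment loses material at this scale, and residual Triton interferes with mass spectrometry. Please don't use RIPA. Confirm the buffer and volume with us before starting, and run one untreated pilot first.

- Split each sample between two wells, for enzyme and mock digestion. That gives twelve samples, ideally from three independent cultures or differentiations.
- Wash gently three times with warm HBSS containing calcium and magnesium, because albumin from the medium will swamp your proteins.
- Add just enough HBSS to cover the cells, with or without carrier-free PI-PLC at about 0.5 U/ml, for 45 to 60 minutes at 37°C.
- Collect the liquid, spin at 300 g for five minutes, then spin the supernatant at 16,000 g for 15 minutes at 4°C.
- Snap freeze in low-binding tubes and bring them on dry ice. This is the handover point, leaving concentration, digestion and cleanup to us.
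- Freeze the remaining cells too, so total protein levels can be compared.

For the pilot, blot a tenth of the supernatant for Thy-1 or contactin-1, which should be enriched by the enzyme, and GAPDH, which should be nearly absent. If the signal is weak, pool more wells. In the final data, candidates are proteins enriched over mock with a known or predicted GPI signal, since binding partners can come off too.

Check your inhibitor dose beforehand, as overnight treatment can kill neurons and leakage would dominate the comparison. Use an LDH assay, shorten the treatment if needed, and give controls matching vehicle.

This method measures surface proteins with PI-PLC-sensitive anchors. If you also want the intracellular anchored pool, your colleague's Triton X-114 method is better, but it will probably need several times more cells. For that route, bring washed, snap-frozen cell pellets and arrange the extraction with us first.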